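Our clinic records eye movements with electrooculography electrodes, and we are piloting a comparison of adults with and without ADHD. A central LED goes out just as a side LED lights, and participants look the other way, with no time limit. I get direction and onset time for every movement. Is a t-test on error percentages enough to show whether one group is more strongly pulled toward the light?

It would leave the reason for any difference open. With electrodes, as with cameras, error percentages combine the light's pull, lapses of the rule and how long people wait.

First plot accuracy against time from side LED to saccade. In unhurried tasks like yours, reflex-like errors often fall at 160–250 ms, so don't label everything after 150 ms a lapse. Latency alone cannot establish cause. Find where each group levels off and estimate lapses there.

To expose capture, add urgency. Let central LED offset mean go, flash the side LED after a random 0–350 ms, and require movement within 450 ms of offset. Accept and retain guesses, even those preceding the flash. Budget several thousand trials each, and lengthen the deadline if either group fails to plateau.

Using sliding 40 ms bins, fit individual curves and compare their rise through 75% correct, then their dips below chance, expected near 100 ms. Published results are inconsistent, so check the shape in a few participants from each group before committing.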